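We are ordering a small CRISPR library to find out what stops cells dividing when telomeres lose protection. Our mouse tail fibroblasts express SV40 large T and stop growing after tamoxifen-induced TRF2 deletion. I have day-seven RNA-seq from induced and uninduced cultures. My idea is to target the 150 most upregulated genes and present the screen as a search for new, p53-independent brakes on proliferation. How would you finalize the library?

An expression profile like yours develops as exposed chromosome ends signal damage day after day. Large T only restrains p53 protein, and that much signaling can still turn on its targets. Your top 150 may therefore include much of the familiar p53 response, with Cdkn1a high among them.

Before ordering, run enrichment on the full ranked list with the Hallmark p53 and senescence sets. See whether Mdm2 and Gdf15 accompany Cdkn1a, which is ambiguous alone, and verify them by qPCR against uninduced cells. Check that TRF2 and RAP1 fall, and measure background colony formation, because cells escaping deletion would masquerade as screen hits.

If the pathway is up, flag its members and include guides against Trp53 and Cdkn1a. Drop the claim of p53 independence for now. To earn it, knock out Trp53 in this line, repeat the deletion, and see whether growth still stops. If it does, build the library from the genes that remain induced. That test matters because direct evidence on whether this arrest requires p53 is lacking.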